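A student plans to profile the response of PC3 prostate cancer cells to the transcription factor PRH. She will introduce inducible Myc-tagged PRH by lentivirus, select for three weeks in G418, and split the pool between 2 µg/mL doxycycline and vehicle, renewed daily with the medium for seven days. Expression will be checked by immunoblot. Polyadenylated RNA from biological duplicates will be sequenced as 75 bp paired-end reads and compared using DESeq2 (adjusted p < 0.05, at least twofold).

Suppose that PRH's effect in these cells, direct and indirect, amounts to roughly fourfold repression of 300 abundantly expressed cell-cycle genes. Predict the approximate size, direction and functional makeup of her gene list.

A fourfold fall is a log2 change of about −2, comfortably beyond her cutoff of −1. Abundant transcripts have little counting noise, and replicate cultures of one pool usually agree closely. Because DESeq2 also shares variance information across genes, duplicates should recover nearly all 300 at ordinary sequencing depth. Those genes are a small fraction of the roughly 12,000 or more expressed, so they will barely disturb normalisation.

Only the induced cells receive doxycycline, so any effect of the drug itself will be counted along with that of PRH. Could this reshape the list? At 2 µg/mL for a week, doxycycline can partly inhibit mitochondrial translation, shifting metabolism and sometimes slowing growth slightly. To rival PRH, however, it would have to move hundreds of transcripts by at least twofold. Strong stress responses and growth arrest generally need several times her dose, and most shifts at this concentration should fall below her cutoff. A few metabolic or stress genes, perhaps a few dozen, may get through, which would leave the overall size and character of the list intact. Lentiviral integration and G418 selection are shared by both arms, since she splits a single pool.

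Seven days is ample time for existing transcripts to decay and for downstream responses to develop, so direct and indirect targets will appear together.

**She should obtain roughly 300 genes, overwhelmingly downregulated, with log2 fold changes clustered near −2. The list will be dominated by cell-cycle functions such as DNA replication, mitosis and chromosome segregation, with only a small scattering of other genes in either direction.**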